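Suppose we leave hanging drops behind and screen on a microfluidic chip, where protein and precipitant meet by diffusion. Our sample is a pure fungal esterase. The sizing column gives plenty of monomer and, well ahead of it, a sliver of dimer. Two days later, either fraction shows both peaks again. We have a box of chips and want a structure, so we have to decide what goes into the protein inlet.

You may want to mix the fractions, but exchange this slow lets you load two different samples, and perhaps only one crystallizes, only while fresh. That sliver can also become the larger peak with time. So refrigerate a third to a half of the preparation at several mg/mL, while separating and loading the remainder today. Measure the dimer's share daily for three days or more, provided the protein stays healthy. Once it plateaus, separate again and load matching chips immediately. The evidence here is slim, so always try both species.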